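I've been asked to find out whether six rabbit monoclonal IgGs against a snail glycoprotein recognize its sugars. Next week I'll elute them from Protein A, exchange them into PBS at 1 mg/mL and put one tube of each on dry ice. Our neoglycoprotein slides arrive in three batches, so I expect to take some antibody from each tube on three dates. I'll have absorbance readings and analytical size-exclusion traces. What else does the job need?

My biggest decision comes before the first freeze. IgG frozen in plain PBS can acquire false array signals that look selective and strengthen with each thaw. With one tube per clone, I could mistake accumulating damage for a sugar preference, and my size-exclusion traces could look normal throughout. That is reason enough to protect these rabbit antibodies.

I'll start with clean material. Acid elution can create false signals too, even with prompt neutralization, so I'll neutralize immediately and follow with preparative size-exclusion chromatography. Then I'll measure concentration and set some aside unfrozen, along with a little to freeze plain.

The rest gets one volume of 1 M trehalose per four volumes of antibody. That gives 0.2 M trehalose and takes 1 mg/mL down to 0.8 mg/mL. Bovine serum albumin (BSA) at 1% also reduces the artifacts, but I want to read absorbance later. I'll store single-use aliquots at −80 °C.

On the first slides, I'll compare unfrozen, plain-frozen and trehalose-frozen portions at equal concentrations, giving the frozen ones the single thaw I now intend to use. An IgG specific for a protein epitope gets the same three treatments. I'll watch dinitrophenylated BSA and the α2-8, α2-4-linked Kdo trisaccharide, which both pick up freezing artifacts. Our slides may have other vulnerable spots, so I'll look for any newly appearing signal.

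If only plain freezing adds signals, I'll keep the trehalose and flag those spots. If they appear with trehalose too, I'll switch to BSA or stop freezing. If suspect binding is already there before freezing, I'll repurify and retest. If all portions are clean, that clone tolerates plain freezing.

A hit on a vulnerable spot with no binding to its close relatives goes back for repurification and another array before I believe it. First, though, I'll make the trehalose stock and label the aliquot tubes.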